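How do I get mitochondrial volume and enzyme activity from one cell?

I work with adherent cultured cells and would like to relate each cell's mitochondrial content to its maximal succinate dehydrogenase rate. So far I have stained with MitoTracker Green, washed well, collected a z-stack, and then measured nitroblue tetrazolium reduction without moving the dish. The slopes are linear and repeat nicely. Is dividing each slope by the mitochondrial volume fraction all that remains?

Best answer: Change your label first, because those slopes probably understate capacity. Standard MitoTracker Green staining, at 200 nM for 15 minutes, can inhibit the activity you are measuring. Washing well does not prevent this, nor does an artificial electron carrier, and repeatability cannot reveal a bias shared by every dish. There is no accepted correction, so run unstained sister cultures to see how much you lost.

For paired measurements, apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, then wash. Image evenly labelled cells and assay them at 570 nm. Subtract the succinate-free slope, calculate (change in optical density per minute)/(26,478 M⁻¹ cm⁻¹ × path length in cm), and divide by mitochondrial volume fraction.

This matrix-targeted GFP has no detectable effect on activity, although the evidence covers only one cell type and one dye dose. Check yours by comparing 20–30 labelled, imaged cells with as many unlabelled ones. Stay with a single label, because GFP produces larger volume estimates than MitoTracker Red. If you cannot transduce, use separate dishes for staining and activity, and report population averages.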